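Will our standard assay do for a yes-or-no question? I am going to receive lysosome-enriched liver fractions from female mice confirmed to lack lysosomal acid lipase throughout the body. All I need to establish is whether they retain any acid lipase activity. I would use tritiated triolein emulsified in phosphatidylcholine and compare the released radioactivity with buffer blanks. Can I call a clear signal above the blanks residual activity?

Yes, you can. Phosphatidylcholine on its own causes trouble when people compare knockouts with wild type to demonstrate the deficiency, since the rates come out much alike. That job calls for phosphatidylinositol. It also misleads people who credit a wild-type signal entirely to other lipases, which is why they need Lalistat 2 alongside.

Your animals have no lysosomal acid lipase to contribute, and you are only asking whether anything in their fractions still cleaves the substrate. Neither addition is needed.

Make your usual mixture of 300 µM triolein, 10 µCi/ml tracer and 45 µM phosphatidylcholine by sonicating the dry lipids into 100 mM sodium acetate, pH 4.5. Bring fatty-acid-free albumin to 5%. Add 100 µl to each 100 µl sample of 50 µg protein, and to your blanks. Leave the tubes for sixty minutes at 37 °C before extracting and counting the free fatty acid.

If the counts stand clearly above the blanks, conclude that these fractions retain acid lipase activity from something other than lysosomal acid lipase.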